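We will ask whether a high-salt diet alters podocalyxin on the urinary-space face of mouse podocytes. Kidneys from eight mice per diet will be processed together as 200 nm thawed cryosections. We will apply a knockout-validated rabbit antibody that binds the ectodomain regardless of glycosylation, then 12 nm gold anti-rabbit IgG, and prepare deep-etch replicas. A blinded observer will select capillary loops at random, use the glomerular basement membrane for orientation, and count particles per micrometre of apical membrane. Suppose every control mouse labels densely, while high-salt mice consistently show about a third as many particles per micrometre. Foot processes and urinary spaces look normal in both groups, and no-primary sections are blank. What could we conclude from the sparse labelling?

A gold particle marks a place where the rabbit antibody reached its epitope, a bulky secondary followed, and the complex survived replica preparation. The count therefore measures accessible ectodomain per length of membrane. I need to consider what besides protein loss could lower it by two thirds.

Background cannot plausibly explain the dense control labelling, given the knockout validation and blank no-primary sections. Altered sialylation would be an obvious worry for podocalyxin, but this antibody binds regardless of glycosylation. Poor reagent or gold lost during replica cleaning should affect both diets, because the kidneys are processed together. Blinded, random sampling and consistency across eight mice per group make selection bias unlikely.

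The denominator could mislead if the apical membrane expanded, and collapsed urinary spaces could exclude antibody. Normal foot processes and open spaces argue against either on this scale. Orientation by the basement membrane also guards against counting the wrong face or including endothelium, which carries podocalyxin too.

That leaves masking. Twelve nanometre gold penetrates thawed sections poorly, but this limitation is shared by both groups. To create the difference, salt would have to compact the surface coat or deposit something over the epitope. That is possible, although nothing described points to it. Crowding of probes on the densely labelled controls would tend to understate a real difference, so the particle ratio need not equal the molecular ratio.

Shedding, internalisation and reduced synthesis would all remove ectodomain from this surface. They are different routes to the same observation, and these counts cannot separate them.

I would conclude that high salt reduces accessible podocalyxin ectodomain on the urinary-space face, most probably because less is present there. I am confident about the reduced labelling and fairly confident that it reflects real surface loss. I would analyse the counts with the mouse as the unit and report roughly threefold lower labelling, without claiming a threefold fall in total podocalyxin or any particular mechanism.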